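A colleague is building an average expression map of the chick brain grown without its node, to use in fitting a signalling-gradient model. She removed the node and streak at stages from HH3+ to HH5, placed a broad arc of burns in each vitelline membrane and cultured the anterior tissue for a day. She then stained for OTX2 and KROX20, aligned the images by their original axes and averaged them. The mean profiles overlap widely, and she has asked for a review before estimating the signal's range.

These profiles should not be fitted yet. With the midline open and only an arc to restrain spreading, the neural halves can fold independently, collide and protrude backwards into the gap. This often puts OTX2 behind KROX20. Averaging inverted and upright brains creates overlap that the model would attribute to signalling. Flipping images will not repair brains that are also inside out.

She should inspect the individual images for split or posterior OTX2, then repeat the cultures. Steps 3 and 4 matter most, and she needs both because they have only been tested together.

1. In filter-paper culture, cut just ahead of the node and any emerging axial mesendoderm. Continue back along both sides of the streak beyond the prospective neural plate, then diagonally outwards and backwards through the area opaca.
2. Lift out the excised tissue, and clear yolk and saline from the explant and nearby membrane.
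3. Push the sides together with an eyelash knife until they meet along the midline.
4. Burn small membrane spots with a soldering iron at about 250°C, forming a close barrier around the entire explant.
5. Confirm contact, record the orientation and incubate for about 24 hours.
6. Stain for OTX2, KROX20 and CHORDIN. Map CHORDIN-positive explants separately, expecting up to about a quarter at HH3+ to HH4.
7. Average within stages, since HH3+ explants may lack KROX20 altogether. Include stage-matched explants retaining the node, and tightly confined intact embryos, which should pattern normally.

She should see healed midlines, OTX2 in front and sharper boundaries. The support is example movies and stains, so she must pilot a burn distance that maintains closure without scorching, and film cultures if reversals persist. Even then, the map describes only patterning after excision, in tissue that lacks ventral markers. It cannot exclude earlier instruction from the node.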